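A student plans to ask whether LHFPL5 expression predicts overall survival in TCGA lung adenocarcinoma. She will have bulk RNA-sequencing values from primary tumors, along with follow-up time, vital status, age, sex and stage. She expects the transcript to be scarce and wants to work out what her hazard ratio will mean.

Start with how each value is made. A tumor yields reads, and a pipeline assigns and normalizes them. Patient i therefore has a value x(i,p) that depends on pipeline p.

Standardizing gives z(i,p) = [x(i,p) − mean(p)]/SD(p). If pipelines differed only by an offset and a scale factor, their z values would be equal. The Cox model, h(t) = h₀(t)exp(βz + covariate terms), would then return the same β.

For LHFPL5, that condition fails. GDC STAR and legacy RSEM can put about a third of patients on opposite sides of the median, and a model can be null with one but narrowly significant with the other. The cause is unsettled, as is whether other weak genes behave this way.

One fit thus conceals a choice that matters. A workable response is to name the primary source before examining outcomes, standardize both already logged Xena sources in the same patients, and fit identical models. She should report each exp(β) with its 95% interval, plus the Spearman correlation and median-switching fraction. If only one is significant, she should retain the primary estimate and call the finding sensitive to the source.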